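Cell-death assays help plant scientists find the fungal gene that decides whether an immune receptor stops an infection. Ordinarily each candidate is paired with the receptor. But if the gene encodes a suppressor, it looks inert until the fungal trigger is added too, giving it a response to suppress.

Biochemists can be misled when they heat a variant protein to assess its stability. It may match the normal protein in dilute buffer and fall behind in concentrated polymer, probably because crowding changes folding and encourages molecules to stick together. The mechanisms differ, but both false negatives come from omitting the condition under which the difference shows.

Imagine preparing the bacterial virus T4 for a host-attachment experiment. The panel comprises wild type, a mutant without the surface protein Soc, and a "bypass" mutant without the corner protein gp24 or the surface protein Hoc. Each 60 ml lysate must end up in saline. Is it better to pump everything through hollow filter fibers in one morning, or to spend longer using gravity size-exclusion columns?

The quick route assumes that a part dispensable in some tests stays dispensable under a different demand, although those tests could never reveal such a need. Removing Hoc does little to heat or pH tolerance. Those measurements are the equivalent of the receptor alone or the dilute buffer, while pumping corresponds to the trigger or the crowd.

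Analogy cannot identify the vulnerable strain, but T4 lacking both gp24 and Hoc can lose infectivity in hollow fibers. The evidence is limited, and Hoc's role as a brace is only proposed. Still, expecting wild-type recovery risks leaving too little for the experiment.

Give this mutant the column: Sepharose 4B in saline, loaded over several runs, keeping the early, void-volume peak. Wild type can take the fibers. Before any mutant follows it, pilot a small portion, multiply titer by volume before and after, and proceed only if enough infectious phage repeatedly survives.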